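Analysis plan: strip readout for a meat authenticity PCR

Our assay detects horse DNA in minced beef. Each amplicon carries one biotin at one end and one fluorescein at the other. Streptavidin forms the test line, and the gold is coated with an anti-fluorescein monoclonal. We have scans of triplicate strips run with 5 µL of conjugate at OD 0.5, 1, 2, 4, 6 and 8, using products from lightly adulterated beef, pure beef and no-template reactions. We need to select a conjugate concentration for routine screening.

We will analyze these scans as an ordinary titration of signal against background. A detector can suppress a test line when it occupies the sites that the capture reagent needs, as can happen with one monoclonal on both sides of a sandwich. Here the gold binds fluorescein and the line binds biotin at the opposite end. Even a fully labeled amplicon keeps its capture site, so no additional experiment on epitope masking is needed.

1. For each strip, calculate net signal as test line intensity minus adjacent membrane intensity, with darker areas scored higher.
2. Plot individual values and means against OD for all three sample types.
3. Exclude any OD that produces a visible line in either negative control or stains the membrane enough to hinder reading.
4. Select the remaining OD with the highest net signal for adulterated beef. Extend the series if this is an endpoint.

The best dose depends on volume and materials, and it transfers unreliably between laboratories. The analyst should therefore verify the choice using replicated dilutions of horse DNA in beef extract.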